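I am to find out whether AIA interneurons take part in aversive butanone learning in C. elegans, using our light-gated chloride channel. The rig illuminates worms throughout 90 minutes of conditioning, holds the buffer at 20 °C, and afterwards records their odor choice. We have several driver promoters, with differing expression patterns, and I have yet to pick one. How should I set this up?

Heating by the lamp is the obvious concern, but the rig controls temperature. What bothers me more is inferring one part's role from a final choice. Where two things secure an outcome, losing either can change nothing. Vinculin, an adhesion protein, is latched shut at two places, and loosening only one still yields no droplets with its partner talin.

If I pick the cleanest AIA driver, other neurons may be my second latch, and I'd write AIA off wrongly. With the histamine-gated silencer HisCl1, narrow AIA lines learn normally, probably through compensation, while a wider gcy-28d line hardly learns. I can only suspect the same with light.

I'll therefore build both kinds, keeping gcy-28d lines that express in AIA plus other cells, and cross odor with illumination. If a broad line fails only under light, while illuminated controls lacking the channel learn, I'll express sense and antisense RNA against the channel from the long ins-1 promoter. After checking that knockdown stays local, I'll ask whether sparing AIA brings learning back.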